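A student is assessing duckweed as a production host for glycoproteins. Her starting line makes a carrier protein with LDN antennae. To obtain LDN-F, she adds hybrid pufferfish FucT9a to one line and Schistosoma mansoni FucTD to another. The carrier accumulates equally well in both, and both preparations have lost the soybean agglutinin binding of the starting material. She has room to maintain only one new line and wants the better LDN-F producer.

Question 1. Do her results show that either line will do?

They do not. The lectin misses both GalNAc masked by fucosylation and antennae that lack GalNAc altogether. She knows only that little accessible unfucosylated LDN remains.

Question 2. How might the lines differ?

FucTD is likely to give mainly LDN-F, whereas FucT9a may give much less, along with considerable fucosylated terminal GlcNAc. Weak anti-LDN-F staining would hint at this. Support for the prediction is limited to one carrier in another plant, so she must measure her own products.

Question 3. Which measurement should decide?

She should collect mass spectra of PNGase A-released glycans before and after joint digestion with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase, confirming complete digestion in the starting line. Both fucosylated antennae resist these enzymes, but on the same core, the one missing GalNAc weighs 203 Da less. Each product's intensity over total glycan intensity after digestion gives its rough share. She should keep the line with more LDN-F, after checking that an antibody blot agrees.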